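Molecules tested outside their normal surroundings often underperform, because their neighbours supply contacts or hold them in shape. A mutant of the cancer protein EWS/FLI, for example, can seem almost dead when asked to activate a gene through a DNA repeat alone, yet perform fully when the repeat lies within its native promoter. Nearby factors possibly make up for its weakness.

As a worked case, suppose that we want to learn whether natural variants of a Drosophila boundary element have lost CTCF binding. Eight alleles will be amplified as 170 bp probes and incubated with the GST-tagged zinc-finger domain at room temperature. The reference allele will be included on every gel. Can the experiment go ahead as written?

Once again a participant has been lifted out of context, this time the protein instead of the DNA. A variant site, like the mutant activator, might function with the intact partner and fail with the minimal one. We would then report a loss of binding that never occurred, and a shifted reference allele would give no warning.

The isolated fingers of fly CTCF do overlook sites that the full-length protein binds, although the reason is unproven. Amend the plan to use full-length GST-CTCF, which E. coli produces in active form. Verify the intact fusion, calculated at about 120 kDa, and begin with 0.2 µg per reaction. Regard fingers-only failures as unsettled, and report lost binding only when an allele resists a full-length titration that shifts the reference.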